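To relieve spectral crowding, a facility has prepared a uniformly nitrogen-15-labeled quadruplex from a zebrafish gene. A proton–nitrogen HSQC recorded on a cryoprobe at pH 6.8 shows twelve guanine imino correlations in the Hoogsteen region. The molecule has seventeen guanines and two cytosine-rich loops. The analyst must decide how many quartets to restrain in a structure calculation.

Repeat the HSQC between pH 4.5 and 9.4, including several points below 6, without reannealing. Each correlation requires proton magnetization to survive transfer time t, and survival scales as exp(−R₂t). Protonation exchange in a stacked C•C pair can raise the relaxation rate R₂ for an entire quartet, reducing sixteen correlations to twelve. Lower temperature may not stop it.

Because transfer distorts intensities, integrate a nitrogen-decoupled proton spectrum at the fullest point and divide one conformer's Hoogsteen proton count by four. The mechanism remains inferred, so check that the original correlations and conformer proportions survive titration.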